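Dear Ines,

A fly ovary's dark cap cells might persuade you that a gene-silencing driver is idle there, since its fluorescent reporter shows nothing. Yet those cells lose the targeted protein, probably because a visible glow takes more activity than silencing does.

Likewise, a spinally injured rat that scores zero on a rotating rod may be capable but unwilling, so counting refusals understates recovery. Both measurements demand something beyond the ability being judged. Now to your plan.

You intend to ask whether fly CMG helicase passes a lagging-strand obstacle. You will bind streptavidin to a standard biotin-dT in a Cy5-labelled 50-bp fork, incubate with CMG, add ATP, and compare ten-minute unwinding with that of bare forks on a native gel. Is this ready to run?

Not yet. Your band requires CMG to board the DNA as well as travel along it, and failure at either step looks the same. A helicase that never loads is your rat that never tries. A pre-bound protein can halve unwinding on this fork, probably by obstructing loading, and you would blame poor bypass. Unlike refusals, those failures can't be spotted individually on your gel, so prevent them.

Incubate 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C. Then saturate with the roadblock, and finally add 2.5 mM ATP with excess free biotin. Use traptavidin, because streptavidin slips off standard biotin-dT in duplex DNA, although it holds on single strands. First confirm retention by challenging the bound duplex with free biotin, without helicase, for your assay's time and temperature.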